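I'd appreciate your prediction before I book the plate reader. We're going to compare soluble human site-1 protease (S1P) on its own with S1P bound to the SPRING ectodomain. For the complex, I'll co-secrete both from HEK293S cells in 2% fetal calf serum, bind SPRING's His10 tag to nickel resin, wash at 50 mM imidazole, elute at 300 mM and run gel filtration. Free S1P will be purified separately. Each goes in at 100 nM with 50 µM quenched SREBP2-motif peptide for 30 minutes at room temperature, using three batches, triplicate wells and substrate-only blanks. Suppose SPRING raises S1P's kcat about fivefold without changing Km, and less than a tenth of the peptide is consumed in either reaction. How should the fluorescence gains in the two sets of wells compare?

Consider what an S1P molecule goes through on its way to your plate. It folds, cleaves its own pro-domain and meets SPRING in the secretory pathway, then spends hours to days in warm medium. It stays on the nickel resin by holding on to tagged SPRING, meets high imidazole briefly, and leaves that behind during gel filtration.

Could it lose its partner on dilution to 100 nM? Substantial dissociation would pull the ratio down, but would require a dissociation constant of roughly tens of nanomolar or weaker. A pair that persists in dilute medium and survives both washing and gel filtration is probably tight enough to remain largely together for another half hour at room temperature. Taking the co-eluting peak selects for just those molecules.

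Could another protease from the cells or serum travel with it? To distort the answer, that enzyme would need to withstand the 50 mM imidazole wash, migrate with the complex and cut the SREBP2 peptide at a rate comparable to free S1P. Low serum, a stringent wash and a sizing step make that combination unlikely. Your substrate blanks would not reveal it, but a well containing the S1P inhibitor PF-429242 would be an easy confirmation.

Once in the well, your enzyme sees a 500-fold excess of peptide, whose concentration stays above 45 µM. Because Km is unchanged, both forms are almost equally saturated throughout, whether or not 50 µM is saturating. Their rates therefore scale with kcat, and both release the same fluorescent product against nearly the same background of intact peptide.

I would book the reader and expect the complex wells to gain about five times as much fluorescence as the free S1P wells after blank subtraction, with both traces close to linear over the 30 minutes.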